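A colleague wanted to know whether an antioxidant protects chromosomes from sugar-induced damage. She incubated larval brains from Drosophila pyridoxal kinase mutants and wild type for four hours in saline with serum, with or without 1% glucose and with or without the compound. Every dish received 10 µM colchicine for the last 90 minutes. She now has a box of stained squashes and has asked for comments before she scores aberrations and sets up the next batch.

Put 1.7 mM tyrosine in every dish of the next batch, from the start of incubation. In 1% glucose, roughly two in five mutant mitotic cells keep their spindles through this colchicine treatment, whereas wild-type cells and mutant cells without added sugar lose theirs. Her matched dishes are therefore unequally arrested, and the groups she cares about most may yield fewer scorable metaphases. Tyrosine roughly halves the resistance without detectably changing breakage.

Pyridoxal phosphate (PLP) at 1 mM also improves arrest, but it suppresses breakage and would leave the antioxidant little to prevent. It belongs only in a separate rescue control.

She should proceed as follows.

1. Dissolve tyrosine at 0.31 mg/mL directly in warm 0.7% NaCl, since it is poorly soluble. Cool the solution and add fetal bovine serum to 10%.
2. Use this medium for both genotypes, with and without 1% glucose, and with antioxidant or vehicle.
3. Incubate brains in 2 mL at 25°C. Add colchicine to 10 µM in the same dish at 2.5 hours, and begin hypotonic treatment and fixation at four hours.
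4. Aim for 800 metaphases from at least eight brains per group. Calculate 100 × aberrations / metaphases for each brain. If shattering prevents counting, use the percentage of cells with aberrations in all groups.
5. Watch for anaphases, which indicate failed arrest. Immunostain parallel brains for tubulin and find the fraction of mitotic cells with spindles, including in the antioxidant groups. Some spindles will remain.
6. Include glucose-treated mutants without tyrosine and compare their breakage with that of their supplemented counterparts. The evidence that tyrosine leaves damage unchanged is limited, and its benefit is established for only one allele.

Her existing slides are still worth scoring. Tyrosine improves spindle depolymerization, but counts made without it remain usable.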